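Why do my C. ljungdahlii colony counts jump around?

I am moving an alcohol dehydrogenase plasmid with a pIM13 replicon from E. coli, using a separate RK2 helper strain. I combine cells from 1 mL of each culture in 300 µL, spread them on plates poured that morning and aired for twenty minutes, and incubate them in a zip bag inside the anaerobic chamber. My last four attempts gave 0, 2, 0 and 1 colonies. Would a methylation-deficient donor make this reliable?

Counts like these arise when a rare event is sampled with too few cells. Transfer reaches only a few recipients per million at best, so small matings hover around zero by chance. Your wet plates push the average lower still. Agar dried for days probably soaks up the suspension and keeps cells touching. Twenty minutes of airing is unlikely to achieve that, and the bag traps the water.

1. Pour rich 1.5% agar without antibiotics. Age the plates for a fortnight, or keep them inverted and unsealed at 37 °C for one to two days. Let them become anaerobic.
2. Harvest about 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. As working targets, OD600 × mL should be 4.5–12, 2–20 and 5, respectively.
3. Wash the E. coli, finishing in anaerobic medium, and resuspend in about 100 µL. Loosen the recipient pellet in its leftover liquid and combine, staying as close to 100 µL as possible.
4. Spread and incubate anaerobically for 12–20 hours at 37 °C. Leave off the bag so that the mixture dries completely.
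5. Scrape into 2–3 mL of medium and embed in selective medium containing 1.5% low-melting agarose at about 37 °C, because surface growth can be poor. Wait three to seven days.
6. Recover the plasmid into E. coli and digest it to confirm that it arrived intact.

The drying advice rests on one strain in one laboratory. To check it, divide a single mixture between fresh and dried plates at two volumes, with equal cell numbers, in triplicate. Adopt whichever gives the most transconjugants per recipient.

If yields remain poor, try pCB102, which can outperform pIM13 by roughly two orders of magnitude. Donor Dam and Dcm status matters little in this species.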